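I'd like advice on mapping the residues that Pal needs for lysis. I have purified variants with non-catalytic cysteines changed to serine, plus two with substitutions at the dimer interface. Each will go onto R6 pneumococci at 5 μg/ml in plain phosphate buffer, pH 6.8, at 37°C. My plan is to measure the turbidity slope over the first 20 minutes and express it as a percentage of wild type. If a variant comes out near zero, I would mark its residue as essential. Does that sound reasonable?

That rule would mark dispensable residues as essential. In buffer without reductant, Pal's non-catalytic cysteine mutants barely affect turbidity for an hour or more, and then it falls rapidly. At least one kills about as well as wild type by three hours. Wild type has no detectable lag at your dose, so it is a poor guide to when to stop.

Keep your conditions identical across variants, but record for three hours. Run enzyme-free cells for the whole period, because they lose turbidity too, and look for a drop well below them. Correct for their decay and check the raw traces for distortion of the final values.

Fit each completed drop to a Boltzmann sigmoid. Replace your percentage with two columns, lag and maximal rate, so that a residue affecting the onset of lysis still shows up.

Late lysis isn't established for the interface substitutions, so let their own traces decide. Follow them just as long, and report any that remain flat as giving no lysis in three hours at 5 μg/ml.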